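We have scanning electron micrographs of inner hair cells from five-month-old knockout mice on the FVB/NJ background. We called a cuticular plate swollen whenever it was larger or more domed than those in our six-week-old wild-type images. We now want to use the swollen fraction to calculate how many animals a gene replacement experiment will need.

A plate gets flagged through age or mutation, because normal FVB/NJ plates can enlarge and grow a knob by about four months. If these act independently, with probabilities a and m, the flagged fraction is f = a + (1 − a)m. Perfect rescue therefore removes only f − a. Your young reference effectively sets a to zero, overstating the achievable benefit and underestimating the animals needed.

Measure a in five-month wild types at matching cochlear positions, since the evidence for this change comes from one colony. Check doubtful bulges by transmission electron microscopy, where normal plates remain uniformly dense. Then base your calculation on f − a.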